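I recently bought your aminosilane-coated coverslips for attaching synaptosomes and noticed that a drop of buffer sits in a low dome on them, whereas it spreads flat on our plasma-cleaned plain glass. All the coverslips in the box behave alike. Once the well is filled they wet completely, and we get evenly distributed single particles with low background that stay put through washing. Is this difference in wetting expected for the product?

Yes, that difference is expected. Freshly plasma-cleaned glass is extremely hydrophilic, so buffer spreads into a thin film. Aminosilane covers the glass with amine groups on short hydrocarbon linkers, making it moderately wettable, so a small drop sits as a low dome. Those amines also provide the positive charge that holds negatively charged synaptosomes at physiological pH.

Consistent behavior across the box, complete wetting in a filled well and evenly distributed particles that survive washing all indicate that the coverslips are working properly. You can continue with your current protocol, using enough buffer to keep the surface covered during exchanges.

Please avoid plasma or UV-ozone cleaning them to improve spreading, as both damage the coating. Store unused coverslips sealed and dry, ideally with desiccant, and if they are refrigerated, let the container reach room temperature before opening to prevent condensation.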